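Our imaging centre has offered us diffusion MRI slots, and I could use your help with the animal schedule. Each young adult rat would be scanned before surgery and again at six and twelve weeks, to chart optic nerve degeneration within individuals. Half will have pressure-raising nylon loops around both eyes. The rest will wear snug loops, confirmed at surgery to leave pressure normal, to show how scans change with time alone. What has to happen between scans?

Weekly tonometry has to happen, including in your reference rats. Snug loops that start at normal pressure give sustained hypertension in roughly half of eyes by three to five weeks, before your second scan. That is established in Long Evans rats, so plan for it in yours. The resulting ganglion cell loss would be mistaken for change with time.

Tie reference loops with visible gaps, which makes failures less common. Some still occur, so measure awake pressures through week twelve, and discard the scan series of any reference eye with under 80% of readings below 20 mmHg.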